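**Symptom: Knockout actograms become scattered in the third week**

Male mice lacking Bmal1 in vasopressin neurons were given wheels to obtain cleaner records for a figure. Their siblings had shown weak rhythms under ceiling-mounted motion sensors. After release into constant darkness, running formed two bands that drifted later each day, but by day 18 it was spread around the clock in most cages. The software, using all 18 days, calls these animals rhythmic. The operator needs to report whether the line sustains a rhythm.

**Likely cause:** This is expected for the genotype. Weak home-cage rhythms usually persist, whereas wheel rhythms mostly disappear after 10–20 days in darkness. Wheels need not improve a weakened clock, and the software can pass an animal on its early cycles alone.

**Fix:**

1. Continue recording through day 28.
2. Most importantly, replace the overall score with separate chi-square periodograms for days 1–8 and 21–28 in every mouse.
3. Mark the loss on each actogram and report the fraction rhythmic per window, naming the assay.
4. Verify that controls pass eight-day tests and that knockouts still run enough to score.
5. Add motion or temperature recording, ideally also in a parallel group without wheels. Loss confined to running suggests an output defect. Loss across readouts only with wheels implicates wheel access, while loss in both groups implicates time in darkness.

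**Limits:** Wheels are not a proven cause, and laboratories report differing outcomes, so use step 5 to check your colony. Robustly rhythmic mutants generally show matching period changes on either device.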